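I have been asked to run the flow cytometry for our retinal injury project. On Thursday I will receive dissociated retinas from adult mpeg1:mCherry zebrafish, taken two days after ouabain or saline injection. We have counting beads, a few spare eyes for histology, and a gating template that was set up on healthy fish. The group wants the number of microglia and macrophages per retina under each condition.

I cannot let an mCherry gate define this population. It captures essentially all leukocytes in healthy retina, but many apparent macrophages lack the signal after acute injury, whatever instrument reads it.

I will fix, permeabilise and stain for L-plastin, then count all positive, intact single cells against the beads, recording mCherry separately. I must validate the antibody for flow with a secondary-only control. Sections from the spare eyes will get Mpx and H&E staining. If neutrophils are rare and macrophage morphology dominates, my total approximates microglia plus macrophages. Otherwise I will report leukocytes.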